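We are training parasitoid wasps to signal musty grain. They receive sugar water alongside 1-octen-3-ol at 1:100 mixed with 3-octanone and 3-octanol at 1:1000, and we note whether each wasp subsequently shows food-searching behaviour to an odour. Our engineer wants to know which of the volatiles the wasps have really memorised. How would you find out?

Offer trained wasps each volatile alone at a shared dilution of 1:10,000, then at your two working strengths. Compare the fraction searching with the fraction for the full mixture. Going tenfold under your lowest training level matters because an all-or-none behaviour saturates: given enough odour, barely memorised volatiles can score as highly as well memorised ones.

That factor has only slender support, from bees. In a preliminary run, dilute more if nothing separates and less if searching stops. Also establish, using fresh wasps, that each volatile can be learnt and discriminated when so dilute.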